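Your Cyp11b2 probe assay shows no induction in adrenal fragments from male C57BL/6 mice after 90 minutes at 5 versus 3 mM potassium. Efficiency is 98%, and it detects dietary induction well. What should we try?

I'd try females first. Going from 3 to 5 mM potassium for 90 minutes roughly doubles Cyp11b2 in female fragments but can leave male ones flat. Good efficiency and detectable dietary induction largely clear the assay, and males may respond to diet through signals that isolated tissue lacks.

The sex difference isn't firmly established, so run a few age-matched females alongside males, with the same overnight low-potassium chow and cull time, keeping one gland from each mouse at 3 mM as its control. If only females respond, use them.

If you need males, or females are flat too, split each mouse's adrenals between 3, 5 and 10 mM potassium and 10 nM angiotensin II. Run three mice for 90 minutes and three for four hours, saving the medium for aldosterone.

These are the other causes I'd consider, in order:

- The stimulus may be too mild or brief against the existing transcript pool. If 10 mM or four hours works, adopt that, though neither is sure to rescue males. Overnight low-potassium chow and an hour's equilibration at 3 mM may also help by lowering the baseline.

- Uneven sampling may be hiding a modest rise. Cyp11b2 is confined to the zona glomerulosa, so scattered replicates suggest that fragments contain different amounts of it. Keep the capsule on, distribute pieces evenly and check against a glomerulosa marker such as Dab2.

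- The tissue may be unhealthy, especially if neither stimulus raises aldosterone. Get glands into buffer within minutes, cut with a fresh blade, and keep them oxygenated at 37°C and pH 7.4, with about 1.2 to 2 mM calcium.

Before using more mice, measure potassium in the finished media. DMEM/F12 already contains about 4.2 mM and DMEM about 5.3 mM, so a true 3 mM control needs a low-potassium base.

If aldosterone rises but the mRNA stays flat, try intronic primers for Cyp11b2 pre-mRNA, which reports new transcription sooner, with DNase treatment and no-RT controls. Failing that, dietary induction is a fallback you already know works.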